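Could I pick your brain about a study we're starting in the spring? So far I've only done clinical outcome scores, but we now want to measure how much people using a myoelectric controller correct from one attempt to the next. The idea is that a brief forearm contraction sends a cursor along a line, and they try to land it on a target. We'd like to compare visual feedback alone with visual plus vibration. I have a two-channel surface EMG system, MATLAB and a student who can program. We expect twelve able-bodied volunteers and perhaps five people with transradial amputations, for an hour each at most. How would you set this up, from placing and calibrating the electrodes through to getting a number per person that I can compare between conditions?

I'd add small random shifts to the feedback and measure how much of each shift people undo on their next attempt. Using their natural misses alone makes random EMG variability look like correction.

Place electrodes over the wrist flexors and extensors, along the fibres on cleaned skin, about 2 cm between contacts, with the reference at the elbow. For amputees, palpate for the best sites. Use one channel for control and the other to monitor co-contraction. Sample at 1 kHz or more and filter at 20 to 450 Hz. Record rest and three maximal contractions, then map resting-corrected RMS over a 300 ms burst to distance, with the target near 20% of maximum to limit fatigue.

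Show only the endpoint, so nobody steers mid-attempt. Vibrate on the upper arm after the burst, coding the same shifted error, with two tactors for short and long. Check for EMG interference.

After 30 practice trials, or more if errors haven't levelled off, run four blocks of 70 in counterbalanced ABBA order with rests. Draw shifts independently, with an SD near each person's late practice scatter.

For each person and condition, regress the change in unshifted landing position on the preceding shift. The negated slope is your number: 0.3 means 30% of a shift corrected. Compare paired values in the twelve, and show amputees individually with confidence intervals. Pilot first, since twelve will only reveal a large difference.

Correction of their own misses is a different quantity. For that, use unshifted blocks and regress error change on error in steady-state trials only, since early errors reflect learning the controller. Expand a window backward from the last ten trials, keep the one whose robust mean error has the narrowest confidence interval, and check it's flat near zero. Compare the slope against shuffled errors.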